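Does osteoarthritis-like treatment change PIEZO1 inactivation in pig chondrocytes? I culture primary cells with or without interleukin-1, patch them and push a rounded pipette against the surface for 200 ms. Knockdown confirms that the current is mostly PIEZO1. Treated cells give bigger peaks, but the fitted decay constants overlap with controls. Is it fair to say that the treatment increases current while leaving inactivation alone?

A cell held at constant indentation does not feel constant force, because it relaxes over tens of milliseconds. Some of your decay is therefore probably channels closing as their stimulus disappears. That can conceal a large loss of inactivation, so your amplitude finding stands but the second claim is still untested.

Put both groups through cell-attached pressure clamp, confirming by knockdown that the patch currents are also PIEZO1. In high-potassium solution at −60 mV, use 500 ms suction steps to find where each group's peaks level off. Average peak divided by end current at three such pressures. A smaller value in treated cells points to weaker inactivation.

Since patches also adapt, compare a rested −60 mmHg response with one evoked directly after half a second at −20 mmHg. Inactivated channels stay unavailable, while merely deactivated ones reopen. Say inactivation is unchanged under stretch only if both tests match untreated cells.

The evidence is mixed across labs, and chondrocytes may behave differently, so compare the treatment's effect under both stimuli in the same preparations.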